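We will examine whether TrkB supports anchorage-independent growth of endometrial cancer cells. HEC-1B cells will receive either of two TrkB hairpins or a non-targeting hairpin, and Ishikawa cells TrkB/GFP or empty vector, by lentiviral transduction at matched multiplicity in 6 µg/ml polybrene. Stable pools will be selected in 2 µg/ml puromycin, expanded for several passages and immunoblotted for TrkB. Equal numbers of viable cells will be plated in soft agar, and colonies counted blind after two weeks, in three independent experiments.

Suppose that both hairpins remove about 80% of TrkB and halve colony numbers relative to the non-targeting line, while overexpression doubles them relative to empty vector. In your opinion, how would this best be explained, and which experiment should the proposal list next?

Let's put the two results side by side: less TrkB gives half the colonies, and more TrkB gives twice as many. What else could produce that pattern?

We might suspect off-target hairpin effects or the transduction itself. However, two different hairpins would need to cause similar unrelated damage, and a separate artefact would have to push Ishikawa cells in the opposite direction. Each comparison shares virus dose, polybrene and selection, pools average out insertion sites, and several passages allow recovery. GFP is also unlikely to double colony formation. Those alternatives need too many coincidences.

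We should also ask what a colony measures. A cell must survive without attachment and then divide enough to be counted. Plating equal viable numbers removes differences at the start, but a modest change in division rate, compounded over two weeks, could move many colonies across the size threshold. That could contribute appreciably to a twofold effect. It would still be TrkB supporting growth in agar, so it leaves the conclusion intact and tells us which mechanism to examine next.

Our best explanation is that TrkB promotes anchorage-independent growth in these lines, most plausibly by helping detached cells resist anoikis through PI3K–AKT signalling, with a possible contribution from proliferation. We should list an anoikis assay next. We would culture the same pools on poly-HEMA and on ordinary plastic for about 24 to 72 hours, measuring annexin V or cleaved caspase-3 alongside EdU incorporation and phospho-AKT. We expect knockdown to increase death preferentially in suspension, and overexpression to reduce it. Including rescue with hairpin-resistant wild-type or kinase-dead TrkB would show whether that protection requires the receptor's kinase activity.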